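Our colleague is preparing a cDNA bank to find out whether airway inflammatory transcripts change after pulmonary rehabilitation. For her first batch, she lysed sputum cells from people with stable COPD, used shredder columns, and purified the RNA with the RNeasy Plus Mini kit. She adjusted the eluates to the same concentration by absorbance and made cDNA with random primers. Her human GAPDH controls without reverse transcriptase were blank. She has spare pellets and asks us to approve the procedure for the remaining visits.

Treating sputum like cultured cells is the usual approach, but it can leave substantial bacterial DNA in the RNA. Tough bacteria probably survive the buffer and shredder, and the eliminator column removes only released DNA. Her GAPDH controls cannot detect this. The DNA inflates absorbance and may compete during random-primed reverse transcription, so a change in bacterial load between visits could alter her true RNA input.

DNase is a poor repair, because clearance can take several rounds that degrade RNA and raise Ct values. She should return to the spare pellets and break the bacteria first.

1. Divide the cells into aliquots of about one million. Larger loads need separate validation.
2. Add 350–600 µL of Buffer RLT Plus, allowing for liquid held by the beads.
3. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. This is the decisive change, and 3 mm glass beads are an inadequate substitute.
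4. Centrifuge at 12,000 × g for 1 minute.
5. Load the supernatant onto the gDNA eliminator column and purify the flow-through without DNase. For degraded samples, consider the kit's total RNA variant, which keeps fragments under 200 nucleotides.

She should keep this kit, since beads followed by TRIzol, Direct-zol or NucleoSpin TriPep can still leave DNA that needs repeated digestion.

The evidence is thin, so she should compare split samples with and without beads. After testing her polymerase without template for bacterial DNA, she should run universal bacterial PCR on RNA that has not been reverse transcribed. An absent band means undetectable at that sensitivity. Heavily infected samples need their own validation.

Bacterial RNA will remain and confound integrity numbers. She should instead amplify regions of about 75 and 400 bp from one human housekeeping transcript and calculate ΔCt = Ct(long) − Ct(short). With comparable efficiencies, a larger gap means more degradation. Once these checks are satisfactory, she can build the bank.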